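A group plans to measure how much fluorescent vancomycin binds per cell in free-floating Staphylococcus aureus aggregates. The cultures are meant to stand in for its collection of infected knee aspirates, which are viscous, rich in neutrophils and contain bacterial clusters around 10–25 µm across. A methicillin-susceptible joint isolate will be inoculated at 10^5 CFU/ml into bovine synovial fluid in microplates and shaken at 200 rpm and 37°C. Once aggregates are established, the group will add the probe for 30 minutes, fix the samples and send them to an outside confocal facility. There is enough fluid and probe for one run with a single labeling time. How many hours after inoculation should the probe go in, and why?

The aspirates give us the target, which is clusters about 10–25 µm across. Size matters because vancomycin binds cell walls as it moves inward. In a much larger clump, a 30-minute exposure may label mainly the outside, and confocal signal also fades with depth, so apparent binding per cell would partly reflect geometry.

How many cells does the target represent? With cocci about a micrometer wide filling a third of the volume, it is a few hundred to a few thousand.

S. aureus can clump within minutes in synovial fluid by binding fibrinogen, which suggests labeling after an hour. However, cells must meet to stick, and at 10^5 per milliliter they are roughly 200 µm apart. That early, I would expect mostly single cells and small groups.

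Overnight incubation is the familiar way to get established aggregates, but consider what these wells lack. In the knee, neutrophils help restrain bacterial growth. Here there is no comparable restraint, and shaking keeps bringing sticky clusters together. By 24 hours, the risk is a few masses hundreds of micrometers across, with slowly growing cells and altered walls. Shaking is unlikely to keep them small, since protein bridges should withstand that mild shear.

So we need the interval between those stages. Allow an hour of lag and a doubling every 40 to 60 minutes. Six hours then gives five to seven or so doublings, or roughly 30 to 180 descendants per founder. If these mostly stay together, and a few such groups merge, they reach the target range, although results differ between laboratories on how quickly aggregates reach this size. Viscosity may slow merging, but it will not stop clusters growing by division.

I would add the probe six hours after inoculation. Ask the facility to record each aggregate's diameter and report binding per cell for those measuring 10–25 µm. I am fairly confident that overnight growth would overshoot, and moderately confident in six hours itself, because this isolate's growth rate in this fluid is an assumption.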